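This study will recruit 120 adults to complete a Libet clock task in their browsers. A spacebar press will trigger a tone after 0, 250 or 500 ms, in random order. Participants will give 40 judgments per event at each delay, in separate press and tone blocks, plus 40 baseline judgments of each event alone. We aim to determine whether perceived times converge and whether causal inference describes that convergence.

The unit of analysis will be the individual's complete set of trials. Mean shifts are insufficient because answering about the wrong event on just 2% of 500 ms trials would resemble 10 ms of convergence per event.

We will first plot each participant's longer-delay reports without trimming, counting responses around the unrequested event and in a mirror-image window. An excess that tracks that event will suggest misreports, while scatter in both directions will prompt a lapse term.

Each participant will then receive maximum-likelihood fits of a baseline-only model, several causal-inference variants, and the mixture (1 − p)f(requested) + p·f(other). Each f is a normal density at that event's time, with its baseline bias and variance. AIC will select among models, and we will simulate recovery for our design, including p of 0.02–0.04.

We anticipate that the mixture will be best for roughly a fifth, probably through confusion of the events. Since it can nevertheless win a pooled comparison, pooled fit will not decide our conclusion. These participants may also experience binding, so every result will appear with and without them.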